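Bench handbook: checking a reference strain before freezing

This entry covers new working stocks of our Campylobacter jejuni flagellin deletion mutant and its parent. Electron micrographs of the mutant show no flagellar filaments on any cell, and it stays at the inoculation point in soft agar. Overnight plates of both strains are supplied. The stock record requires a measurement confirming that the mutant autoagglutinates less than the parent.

This mutant has no filaments at all, so the usual phosphate-buffered saline (PBS) is suitable. The medium becomes a concern when flagella are only partly impaired. PBS and plain broth can then conceal a defect that Mueller-Hinton broth with 0.002% Tween-20 may reveal at 24 hours. Complete loss generally shows clearly in PBS.

1. Suspend each strain in PBS at an OD600 of 1.0, because cell density affects clumping.
2. Dispense 5 mL into each of three glass tubes per strain, so that a disturbed tube will stand out.
3. Withdraw the top 1 mL at once and read it against PBS, giving each tube its own baseline.
4. Leave the rack untouched at room temperature for 24 hours, since knocks resuspend clumps.
5. Read another 1 mL from the top and record 100 × (initial OD − final OD) / initial OD, which allows for small starting differences.
6. Accept the stocks if the parent settles and the mutant stays almost wholly suspended, as expected without filaments.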